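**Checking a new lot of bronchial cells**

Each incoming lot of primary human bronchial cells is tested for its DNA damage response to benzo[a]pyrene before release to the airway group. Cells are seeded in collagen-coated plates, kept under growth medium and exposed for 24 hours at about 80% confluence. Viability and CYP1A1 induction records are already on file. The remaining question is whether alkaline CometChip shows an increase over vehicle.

1. Confirm the culture format. Repair inhibitors need reducing in differentiated air-liquid interface tissue, where standard amounts raise control damage. These cells are submerged monolayers, so the standard recipe applies.
2. Include 1 mM hydroxyurea and 10 µM cytarabine throughout exposure. Bronchial monolayers tolerate this pair, and it reveals adduct repair as strand breaks.
3. Run parallel wells without inhibitors to show whether the signal depends on trapping.
4. Compare median tail DNA with each arm's own vehicle, so that any increase can be assigned to benzo[a]pyrene.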